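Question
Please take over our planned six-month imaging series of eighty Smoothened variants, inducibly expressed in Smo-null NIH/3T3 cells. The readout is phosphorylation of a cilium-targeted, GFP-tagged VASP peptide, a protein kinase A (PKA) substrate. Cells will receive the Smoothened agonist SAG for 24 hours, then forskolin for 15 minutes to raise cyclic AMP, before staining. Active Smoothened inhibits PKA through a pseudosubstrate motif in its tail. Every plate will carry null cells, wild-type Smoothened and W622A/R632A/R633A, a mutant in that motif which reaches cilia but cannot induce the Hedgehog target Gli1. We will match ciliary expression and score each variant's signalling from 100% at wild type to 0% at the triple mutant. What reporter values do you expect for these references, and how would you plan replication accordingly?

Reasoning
Your scale assumes that a mutant unable to induce Gli1 will also leave this reporter highly phosphorylated. Null cells should read high after forskolin, and wild type with SAG should read lower. The question is where the triple mutant falls, because its distance from wild type is the denominator of every score.

Poor trafficking could confuse that comparison, but the mutant reaches cilia and you will match ciliary expression. Forskolin could overwhelm inhibition altogether, although wild type against null would expose that immediately. A less visible problem arises if Smoothened lowers ciliary PKA activity by another route that the mutation spares.

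From what I know of this pathway, there is such a route. Active Smoothened in the cilium drives out GPR161, a receptor that stimulates cyclic AMP production, and it can also couple to inhibitory G proteins. Neither obviously needs the pseudosubstrate motif, and 24 hours is ample for receptor removal. Does forskolin bypass this? Not necessarily, since it acts synergistically with stimulatory G protein on adenylyl cyclase, so losing GPR161 can still blunt the response. Nor does failed Gli1 induction settle the matter. Enough PKA activity could remain to restrain Gli proteins even while phosphorylation of your peptide falls substantially.

I therefore expect null cells to be highest, wild type lowest, and the triple mutant well below null, possibly close to wild type. I consider that more likely than a clean null phenotype, but findings on whether such a mutant retains suppression are mixed across laboratories, and I cannot give reliable absolute values. If the mutant retains three quarters of the suppression, your window shrinks fourfold and you need roughly sixteen times the replication for equal precision. Imaging more cilia per well would not remove variation between cultures.

Before committing six months, run the three references with and without SAG on about four independent days, under your exact conditions. Set biological replication from the measured gap between wild type and triple mutant and its variation across days, never from the gap to null. If that window proves too narrow to afford, score the eighty variants by Gli1 induction instead.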